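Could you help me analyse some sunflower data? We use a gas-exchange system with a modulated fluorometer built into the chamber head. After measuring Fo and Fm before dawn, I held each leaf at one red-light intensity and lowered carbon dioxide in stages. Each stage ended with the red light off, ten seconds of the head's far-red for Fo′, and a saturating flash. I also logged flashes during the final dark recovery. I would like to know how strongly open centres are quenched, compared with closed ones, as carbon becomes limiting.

Each number your head reports is proportional to fluorescence yield multiplied by measuring-light intensity. In some fluorometers, switching on the internal far-red raises that intensity. Fo′ then reads high against your predawn Fo, and comparing them directly understates quenching. I do not know whether your model does this, so test it.

1. Clamp an inert fluorescent sheet in the chamber, keep your settings, and toggle far-red to obtain g = signal on / signal off. Repeat with a non-fluorescent blank to look for additive offsets.

2. Divide everything recorded under far-red by g.

3. Remove a constant photosystem I signal from all values. Its size depends on your detection band, so measure it or try a range around 30% of Fo.

4. Compute open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo and closed-centre quenching as Fm/Fm′ − 1.

5. Verify their ratio by regressing Fm/F′ − 1 on the closed value, leaf by leaf, where F′ immediately precedes each flash. Include only reopened centres, with the red light off. The slope estimates the same ratio from readings too close together for relaxation to explain the difference.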